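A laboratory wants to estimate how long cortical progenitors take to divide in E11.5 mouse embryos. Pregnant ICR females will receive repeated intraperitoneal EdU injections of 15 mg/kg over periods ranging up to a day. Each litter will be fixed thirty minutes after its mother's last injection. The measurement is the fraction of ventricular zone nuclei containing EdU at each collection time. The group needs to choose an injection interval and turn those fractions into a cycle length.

Suppose a fraction GF of the cells cycle asynchronously, with cycle length Tc and S-phase length Ts. If cells are spread evenly around the cycle, the first pulse marks GF × Ts/Tc of them. Further cells enter S phase at the rate GF/Tc, so after time t the labeled fraction is approximately

L(t) = GF × (Ts + t)/Tc,

until it levels off at GF when t = Tc − Ts.

This holds only if no cell completes S phase between pulses. With Ts around four hours, injecting every three hours is appropriate.

A second constraint would enter if the counts came from reared offspring. Such frequent dosing at E11.5–E12.5 can eliminate litters through stillbirth or abandonment, and survival would then dictate wider spacing. Here every litter is fixed half an hour after its final dose, so that constraint is absent.

Use the three-hour interval, inspect the tissue for toxicity, and fit the rising points with a line. The plateau gives GF, Tc equals GF divided by the slope, and Ts equals the intercept divided by the slope.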